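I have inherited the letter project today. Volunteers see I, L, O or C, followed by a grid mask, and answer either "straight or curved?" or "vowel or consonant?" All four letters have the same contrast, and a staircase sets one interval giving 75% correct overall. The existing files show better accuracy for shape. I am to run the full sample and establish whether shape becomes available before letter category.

These scores arise from a mixture of seen letters and guesses. A grid could swallow I and L while sparing O and C. Anyone answering "straight" after seeing nothing would then gain accuracy, with no equivalent benefit for vowels. The pooled staircase cannot tell me whether that is happening.

So I need a present/absent pilot first, with half the trials blank, the grid's position jittered, and letters interleaved across intervals from chance to ceiling. For each person, letter and interval, I will calculate d′ = z(hit rate) − z(false-alarm rate) from the shared blanks and bootstrap confidence intervals.

The middle intervals matter most, because floor and ceiling conceal differences. If I and L lag there, I will thicken them or change the mask, and retest until all four are similarly detectable. Each letter then keeps its own settings for both questions, at common intervals avoiding floor and ceiling.

This remedy is largely untested, so I will keep a detection block in the main run and inspect errors by letter.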